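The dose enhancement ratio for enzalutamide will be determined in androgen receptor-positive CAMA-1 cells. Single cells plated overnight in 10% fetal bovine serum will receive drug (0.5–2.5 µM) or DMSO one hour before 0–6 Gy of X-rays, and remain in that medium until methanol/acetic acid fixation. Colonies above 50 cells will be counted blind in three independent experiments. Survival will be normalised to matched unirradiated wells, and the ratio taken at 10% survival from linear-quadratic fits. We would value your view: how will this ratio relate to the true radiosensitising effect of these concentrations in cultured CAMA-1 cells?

On its face, this design should give a fair estimate of radiosensitisation. Colony formation measures lasting reproductive survival, and normalising each treatment to its own unirradiated wells removes enzalutamide's effect on plating efficiency. Dividing the dose giving 10% survival with DMSO by that with drug then isolates the change in radiation response.

The feature that might undo this is the short pretreatment. One hour is enough for enzalutamide to enter cells and occupy the receptor, but changes in protein levels or cell-cycle distribution take many hours to days. Had the drug been washed out at irradiation, a slowly developing effect could be missed. Here it stays on, so the receptor is inhibited during break repair, checkpoint recovery and the subsequent divisions in which most lethally irradiated cells fail. For the assay to miss an effect altogether, sensitisation would have to depend on a state established well before exposure, with no contribution from continued blockade. Nothing here points to that. The likeliest consequence of longer pretreatment, accumulation in G1, would not place cells in their most radiosensitive phases anyway.

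The straightforward reading therefore holds. The ratio should approximate the true radiosensitising effect of 0.5–2.5 µM enzalutamide under these culture conditions, within the uncertainty of three experiments. A ratio reproducibly above 1 indicates sensitisation, and one close to 1 with a narrow confidence interval indicates little or none.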